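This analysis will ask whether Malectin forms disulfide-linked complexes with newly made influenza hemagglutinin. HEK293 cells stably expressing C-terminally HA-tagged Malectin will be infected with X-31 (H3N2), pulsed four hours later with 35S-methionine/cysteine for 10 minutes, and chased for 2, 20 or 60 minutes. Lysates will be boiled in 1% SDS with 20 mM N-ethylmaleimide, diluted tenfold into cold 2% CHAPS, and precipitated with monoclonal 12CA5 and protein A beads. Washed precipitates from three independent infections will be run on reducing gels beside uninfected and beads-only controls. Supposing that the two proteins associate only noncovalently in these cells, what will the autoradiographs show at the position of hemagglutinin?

The film will record any labelled protein that reaches the beads, so I need to ask how hemagglutinin could get there. Boiling in SDS should separate it from noncovalently bound Malectin, and N-ethylmaleimide should prevent new disulfides. Reassociation in CHAPS seems unlikely because Malectin's lectin domain has been denatured.

The antibody offers another route. The HA tag, YPYDVPDYA, comes from the HA1 subunit of H3 hemagglutinin, and X-31 carries that sequence. Denaturation exposes this linear epitope, so 12CA5 should capture the abundantly labelled viral protein directly. Neither control would reveal this, since uninfected cells lack hemagglutinin and the beads-only sample lacks antibody. Reducing gels also erase the size difference between free and disulfide-linked hemagglutinin.

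I therefore expect a clear HA0 band at roughly 75 to 80 kDa in infected 12CA5 precipitates at all three chase times, perhaps shifting slightly as its glycans mature, and none in the controls. It would mimic a covalent complex even though none exists. I would precipitate with anti-Malectin or switch to a FLAG tag, include infected cells lacking tagged Malectin, and compare nonreducing with reducing gels.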